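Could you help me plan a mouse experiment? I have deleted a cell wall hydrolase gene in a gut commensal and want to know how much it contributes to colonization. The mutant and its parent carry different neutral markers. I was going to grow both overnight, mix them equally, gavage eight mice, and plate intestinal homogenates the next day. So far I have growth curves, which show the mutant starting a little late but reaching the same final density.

Add a second group dosed with exponentially growing cells. Some wall mutants are misshapen during growth but look normal by morning, so overnight cultures can make a defect of tens of fold look negligible. Growth in the mouse may not expose it, because cells could pass through bile before dividing again.

First, image both strains in both phases in your inoculum medium, comparing length, width, and branching. Prepare one mixture with both strains stationary and another with both exponential. Since your mutant lags, time each harvest from its own curve. Check shape in the actual doses, handle them alike, and match viable counts by plating.

For each mouse, divide the recovered mutant/parent ratio by its inoculum's plated ratio to get the competitive index (CI). Compare log(CI) between groups, and report each with its phase. Broth competitions will reveal general growth costs, and brief bile exposures will test fragility.

The evidence for masking comes from one mutant, so yours may behave differently. If both groups are near one, the gene contributes little in this model at that time.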